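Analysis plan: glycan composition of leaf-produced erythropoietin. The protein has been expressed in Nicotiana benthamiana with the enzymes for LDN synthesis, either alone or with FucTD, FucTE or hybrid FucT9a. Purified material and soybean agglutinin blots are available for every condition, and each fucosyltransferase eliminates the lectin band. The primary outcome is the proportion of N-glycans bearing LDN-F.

The outcome will come from mass spectra, since a missing band cannot distinguish masked from absent GalNAc. PNGase A-released glycans will be analyzed before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion, with complete digestion required in the control. Resistant LDN-F and fucosylated terminal GlcNAc, 203 Da lighter, will be reported separately as fractions of total post-digestion glycan intensity. We anticipate predominantly LDN-F with FucTD and FucTE, and limited LDN-F with substantial side product with FucT9a. Because this expectation derives from one carrier, every condition will be measured.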